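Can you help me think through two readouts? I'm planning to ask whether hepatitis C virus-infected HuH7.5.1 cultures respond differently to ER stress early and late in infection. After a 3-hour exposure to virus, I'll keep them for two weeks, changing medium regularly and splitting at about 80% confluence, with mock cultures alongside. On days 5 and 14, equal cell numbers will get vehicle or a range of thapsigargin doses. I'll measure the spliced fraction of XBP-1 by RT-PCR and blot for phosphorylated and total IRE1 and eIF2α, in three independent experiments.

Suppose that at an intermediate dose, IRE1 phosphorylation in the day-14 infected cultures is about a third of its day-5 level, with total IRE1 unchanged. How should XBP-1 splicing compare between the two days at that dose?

Thapsigargin blocks the SERCA pump, depleting ER calcium and impairing protein folding. IRE1 responds by oligomerizing and phosphorylating itself, which promotes its RNase activity. That RNase removes a 26-nucleotide intron from XBP-1 mRNA, and the ends are ligated to give the spliced form. Your two readouts are therefore consecutive steps in one pathway. With total IRE1 unchanged, a third as much phosphorylation points to a smaller activated pool of the enzyme.

The relationship need not be proportional. Each active IRE1 complex processes many transcripts, and the spliced fraction cannot exceed 100%. Could that hide the difference? It would require even the reduced day-14 activity to splice nearly all the available mRNA. That is mainly a concern under strong stimulation, whereas you are comparing an intermediate dose, and your dose series will show where splicing levels off. Measuring the spliced fraction also largely allows for differences in overall XBP-1 transcript abundance between the days.

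So I would expect less XBP-1 splicing on day 14 than on day 5 at that dose, with a weaker spliced band and a larger share remaining unspliced. I would not predict exactly a third, because phosphorylation is a snapshot, while spliced mRNA reflects production and decay over the treatment period. Across the series, the day-14 curve should need more thapsigargin to reach the same spliced fraction, reach a lower maximum, or both.

If both readouts fall while the mock cultures respond similarly on the two days, you can conclude that prolonged infection leaves these cultures with a blunted IRE1 response. The vehicle samples will show how much splicing infection causes on its own. Phosphorylated eIF2α, which lies downstream of PERK during ER stress, will then indicate whether the dampening extends to a second branch of the response.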